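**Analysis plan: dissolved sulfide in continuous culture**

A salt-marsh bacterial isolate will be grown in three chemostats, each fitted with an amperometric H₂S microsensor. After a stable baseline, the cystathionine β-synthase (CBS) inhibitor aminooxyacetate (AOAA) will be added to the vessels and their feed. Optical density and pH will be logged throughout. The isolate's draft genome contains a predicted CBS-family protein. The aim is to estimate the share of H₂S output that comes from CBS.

Tests will be two-sided, because a predicted CBS may be a sulfide-consuming cysteine synthase. In aerobic LB, *Shewanella oneidensis* MR-1, whose homologs are so annotated, releases more H₂S with 50 μM AOAA or without *cysK*. The direction for this isolate must be measured.

We will compare H₂S per unit of cell density with parallel untreated vessels, starting at 50 μM and leaving sensor range for increases. Reproducible rises will be retained and explored using wild-type, deletion and complemented strains, *cysK* first. We will report net change and calculate no CBS share from it.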